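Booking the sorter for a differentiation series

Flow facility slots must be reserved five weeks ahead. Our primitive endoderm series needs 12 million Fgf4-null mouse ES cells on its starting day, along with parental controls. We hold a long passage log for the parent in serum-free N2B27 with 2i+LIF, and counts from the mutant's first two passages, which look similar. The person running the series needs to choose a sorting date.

Early passage counts do not guarantee later growth in Fgf4-null cells, which can slow severely in long-term serum-free 2i+LIF even with MEK already inhibited. A date extrapolated from them may arrive before the cells do.

1. Move the mutant now to fibronectin and 2i+LIF with 10% fetal bovine serum. Supporting its growth does most to protect the booking.

2. Recount in that medium and calculate F as harvest divided by input, because growth may still trail the parent's.

3. From S cells in hand, allow ln(12,000,000/S)/ln(F) passages, rounded up. Multiply by the passage interval to get the expansion time.

4. Add at least one serum-free day before induction, because serum can obscure the cells' own signals. Consider treating the parental controls identically so that their histories match.

5. Add the differentiation time and a spare passage, then book. The margin is needed because the evidence comes from one laboratory and does not define when slowing begins.

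6. Keep plotting cumulative doublings, so that any drift shows while you can still rebook.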